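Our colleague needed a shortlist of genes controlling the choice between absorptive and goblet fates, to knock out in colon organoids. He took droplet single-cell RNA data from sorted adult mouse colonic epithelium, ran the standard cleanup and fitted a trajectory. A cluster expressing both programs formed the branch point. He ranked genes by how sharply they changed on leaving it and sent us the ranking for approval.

This ranking could send ordinary lineage markers into knockout experiments, because the branch point may consist of attached cell pairs. Even sorted epithelia can have estimated doublet rates near 30%, far beyond loading predictions. Within each sample, average the two parents' mean normalized profiles and correlate that mixture with the branch cluster, comparing each parent alone too. If correlation reaches the working cutoff of 0.99, UMI and gene counts exceed both parents, unique markers are absent, and DoubletFinder calls concentrate there at 20% expected, remove the cluster and refit before ranking.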